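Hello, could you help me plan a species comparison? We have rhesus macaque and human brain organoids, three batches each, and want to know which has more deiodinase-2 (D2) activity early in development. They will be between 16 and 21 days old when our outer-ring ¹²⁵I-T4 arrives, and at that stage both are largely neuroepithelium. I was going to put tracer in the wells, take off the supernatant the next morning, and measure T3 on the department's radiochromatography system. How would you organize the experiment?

I would break the tissue open before adding tracer. Young human organoids can contain active D2 yet release no detectable T3, so your plan could give two misleading zeros. Precursors might keep the hormone, or deiodinase-3 (D3) might degrade it. The explanation is unsettled, and I cannot say whether macaque tissue behaves alike, so keep a few live wells for comparison.

First, harvest every batch at one age, such as day 20, because a few days can shift activity two- to threefold. Check cell composition too, as the species develop at different speeds. Wash several pools from each batch in cold PBS, and purify your tracer over LH-20 on the morning of the assay.

Next, sonicate the pools on ice in 0.1 M phosphate with 0.25 M sucrose and 1 mM EDTA. Take a sample for protein determination, and bring the remainder to 20 mM dithiothreitol.

For a pilot, put 50–100 µg protein into 200 µL of the same buffer with 1–2 nM T4 and roughly 100,000 cpm tracer. Be sure to include 10 nM unlabeled T3, which competes with your labeled product for D3. Incubate for 1–3 hours at 37°C beside tubes without tissue.

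Then add two volumes of cold methanol to each complete reaction and spin. Dilute the supernatant with 20 mM ammonium acetate and inject it.

For each species, find a time and protein load that give linear conversion and use less than 20% of the T4. Look for similar gains in labeled iodide and T3. Any T2 or reverse T3 means you need more unlabeled T3. Confirm that 100 nM unlabeled T4 suppresses tracer conversion while 1 mM propylthiouracil has little effect.

Finally, multiply the blank-subtracted T3 share of counts by total pmol T4, double it for label lost as iodide, and divide by mg protein and hours. Compare batch averages at an identical T4 concentration. This tells you which tissue has greater enzyme capacity, though not how much T3 it makes while alive.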